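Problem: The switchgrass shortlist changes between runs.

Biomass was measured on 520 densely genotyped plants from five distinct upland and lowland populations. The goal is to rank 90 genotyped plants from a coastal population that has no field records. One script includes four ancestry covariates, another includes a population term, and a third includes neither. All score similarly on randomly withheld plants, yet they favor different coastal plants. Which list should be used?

Likely cause: Fixed corrections for structure can distort ranking within a population missing from training. Population terms usually do moderate harm, apparently by absorbing differences that inform marker effects. Principal component (PC) covariates do harm less often, but it can be severe, since an unshrunk slope may be poorly determined along an axis with little training variation. Randomly withheld plants still have their own population in training, so their scores miss this.

Remedy: Default to the script with neither correction, and verify it.

1. Check the phenotypes. Remove block, site and year effects, but do not center biomass within populations.
2. Fit the GBLUP model y = μ + u + e, where Var(u) = Gσ² and G is the genomic relationship matrix of all 610 plants. Fix only the intercept, and order coastal plants by predicted u.
3. Rerun each script five times, removing a complete population each time. Correlate predicted and observed biomass within that population. Compare average performance and the largest loss, and abandon the default only for a consistent winner.
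4. Deduct the leading PCs' contribution from G. Treat the list cautiously if coastal plants retain few relationships with measured plants.

If marker effects may be population-specific: Take the elementwise product of the marker cross-product XX′ and a Matérn correlation function of distances between plants' leading PC scores. Fit scale and shape by restricted maximum likelihood, using multiple starting points. Require a strong improvement in fit, for instance in BIC, plus success in step 3. This criterion is not independently validated, and a barely better fit can come with far poorer predictions.

Scope: Experience differs between laboratories, and less divergent material may suffer less, so let step 3 settle the matter for your panel. Keep structure correction when testing markers for association.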